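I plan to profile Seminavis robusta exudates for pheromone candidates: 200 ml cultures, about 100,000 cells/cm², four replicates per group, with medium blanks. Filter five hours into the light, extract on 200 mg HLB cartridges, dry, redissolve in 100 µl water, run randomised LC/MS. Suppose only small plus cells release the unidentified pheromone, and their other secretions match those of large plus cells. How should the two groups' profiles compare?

Your comparison depends on the pheromone surviving the workup, so I would first consider whether it could pass through the cartridge. HLB retains a broad range of organic compounds, including many fairly polar ones, and 200 mg is ample for the dilute exudate in 200 ml of medium. A very small, highly charged molecule could escape, but nothing here points to one. Partial loss would also matter little, because you are concentrating up to 2,000-fold and comparing presence with absence. Even 10 percent recovery gives you 200-fold enrichment, so the loss would need to be nearly complete or the original signal already marginal.

The pheromone might also degrade, evaporate during drying or fail to redissolve. Those losses would matter for a volatile, very labile or strongly hydrophobic compound. However, extraction near neutral pH with gentle drying is mild, and a signal that diffuses through seawater is reasonably likely to dissolve in water again. Loss remains possible for an unknown compound, but I would not make it the expected outcome.

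Finally, large cells contribute more biomass at the same cell density, which could shift background intensities or ion suppression. You have stipulated matching secretions, though, and modest matrix differences would hardly mimic a strong peak confined to one group.

I would expect the profiles to match broadly, apart from one feature or a small cluster present in the small plus cultures and absent from both the large plus cultures and the blanks. That cluster would comprise the pheromone's isotopes, adducts and fragments, mostly at one retention time. It may be too minor to separate the groups in a global ordination, so compare individual features, ideally in both ionisation modes. Your plan is suitable for finding candidates, whose activity you can then confirm by testing fractions on small minus cells.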